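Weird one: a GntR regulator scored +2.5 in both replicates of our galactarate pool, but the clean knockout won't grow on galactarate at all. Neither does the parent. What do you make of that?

The score is relative, and +2.5 is only about sixfold enrichment on a log2 scale, so it needn't mean the mutant can grow alone. First look at the individual barcodes, the pool's final OD and any stronger hits, which help separate the possibilities:

1. Cross-feeding fits if the pool grew, most GntR insertions rose, and another mutant rose much further. Your mutant could be living on what that one releases. Test the knockout in filtered spent pool medium or in coculture.
2. The same pattern fits GntR being one of two repressors, with the other still blocking part of the pathway. Look for strong GntR scores on related substrates such as glucarate, and sugar acid genes nearby. If those fit and the stronger hit is a repressor, delete it in both the parent and your knockout now. The pool can't reveal combinations, so compare the double with both singles before discarding GntR.
3. The insertions may do something the deletion doesn't, such as driving a neighboring operon from the marker's promoter. Enrichment in one orientation or at one end is the clue. Recreate the insertion or overexpress the neighbors, and check that your deletion spared their promoter.
4. One or two barcodes carrying the score suggests a secondary mutation, which both replicates would inherit from the library. Isolate that clone and sequence its genome.
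5. If the pool barely grew, the score may reflect survival or carried-over carbon. Repeat with washed cells and a no-carbon control.

Whatever the barcodes show, plate the saved pool on galactarate, or enrich a fresh aliquot, and sequence colonies that grow after restreaking. Those give you a direct route to a strain that grows.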